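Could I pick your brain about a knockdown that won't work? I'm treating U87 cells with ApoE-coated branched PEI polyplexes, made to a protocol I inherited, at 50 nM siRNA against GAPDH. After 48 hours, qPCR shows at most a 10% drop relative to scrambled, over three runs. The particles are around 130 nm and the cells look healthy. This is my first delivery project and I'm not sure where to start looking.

Start by transfecting the same siRNA with RNAiMAX or a similar lipid at 10 to 20 nM. On that plate, compare coated and uncoated polyplexes, with extra wells of fluorescent siRNA to check uptake.

My best bet is poor delivery, since branched PEI often gets siRNA into cells without releasing much into the cytosol, and adsorbed ApoE tends to add little. If the lipid works and the polyplexes enter but don't silence, try N/P ratios (PEI nitrogen to RNA phosphate) of 5, 10 and 15, watching viability. Recheck the inherited calculation and the PEI size: 25 kDa is usual, and very small PEIs deliver poorly. Use fresh complexes for four hours without serum, then restore complete medium.

If only the coated particles fail, the coating step is responsible. If your protocol includes a polysorbate 80 (Tween 80) precoat, leave it out and add ApoE directly. It anchors ApoE on solid nanoparticles but can abolish polyplex uptake even when the size looks normal. Otherwise, try less ApoE.

If the lipid also fails to give roughly 70% knockdown or better, suspect the siRNA or assay. Use a fresh, validated human GAPDH siRNA, and check that your analysis normalises to another gene, such as TBP. Include DNase treatment and a no-RT control, because GAPDH pseudogenes in genomic DNA can mask knockdown.

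Should PEI still fail after that titration, move to lipid nanoparticles, which pair naturally with ApoE.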